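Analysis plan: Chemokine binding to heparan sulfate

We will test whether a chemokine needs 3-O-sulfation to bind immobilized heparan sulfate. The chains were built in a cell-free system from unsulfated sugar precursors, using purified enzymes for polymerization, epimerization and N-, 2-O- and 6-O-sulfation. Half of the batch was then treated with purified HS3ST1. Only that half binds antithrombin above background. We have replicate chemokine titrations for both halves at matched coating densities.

Antithrombin binding reflects only certain 3-O-sulfated motifs. In material from knockout cells, others can persist unseen, and a claim of absence would need LC-MS/MS that includes tetrasaccharides. Our untreated chains were built from unsulfated precursors and never met a 3-O-sulfotransferase, so they have no source of the modification.

We will therefore use them as the 3-O-sulfate-free reference, fit both binding curves, and report the ratio of apparent dissociation constants with its confidence interval. Comparable specific binding will be taken to mean that the chemokine does not require 3-O-sulfation to bind these chains.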